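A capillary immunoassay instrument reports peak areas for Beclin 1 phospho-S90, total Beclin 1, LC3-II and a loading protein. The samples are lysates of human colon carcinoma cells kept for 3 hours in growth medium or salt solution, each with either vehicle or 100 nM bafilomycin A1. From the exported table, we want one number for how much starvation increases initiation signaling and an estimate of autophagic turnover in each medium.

Within the linear range, peak area is proportional to protein amount. Thus P, the phospho-S90 area divided by the total Beclin 1 area, tracks phosphorylation per molecule.

Let untreated fed cells have P = b, and let starvation add s. The quantity we want is (b + s)/b.

If bafilomycin only blocked degradation, treated samples would give that same ratio. However, this exposure can itself induce S90 phosphorylation, so treated fed cells have P = b + d. Using them as the reference gives (b + s)/(b + d), which is too small whenever d is positive. Subtracting d from the treated starved sample is no remedy, because the effects need not add. It follows that:

Starvation effect = P(starved, vehicle)/P(fed, vehicle).

Drug effect = P(fed, bafilomycin)/P(fed, vehicle).

Flux still requires the drug, and equals normalized LC3-II with bafilomycin minus that without in each medium.

The size of d is poorly established, so measure it. Its suppression by N-acetylcysteine tentatively implicates reactive oxygen species. To check, pretreat a separate fed pair with 5 mM for 1 hour and see whether d disappears.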